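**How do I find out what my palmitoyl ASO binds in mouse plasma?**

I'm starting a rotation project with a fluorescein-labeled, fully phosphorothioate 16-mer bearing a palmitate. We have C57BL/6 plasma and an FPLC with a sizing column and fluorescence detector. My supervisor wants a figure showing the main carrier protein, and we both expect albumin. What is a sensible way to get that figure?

**Best answer**

The usual first move is to overlay the plasma trace on an albumin standard. They will probably match, but you can get mainly the same 60–80 kDa signal from mice that make no albumin. A scarce, tight binder like histidine-rich glycoprotein (HRG) might account for that, or an abundant, weak one like transferrin.

Build your figure around three traces: normal plasma, plasma confirmed to lack albumin, and that plasma with albumin restored. Run free probe and your ASO without palmitate as controls.

Don't count on a jump to lipoproteins. If signal does move there, or to free probe, and restoration reverses it, albumin is your likely main carrier. If the bound peak stays, other proteins can make it, even though albumin may do the job normally.

To pick the next target, get polarization Kd values for albumin, HRG, transferrin and lipoproteins, with and without the lipid. Compare binding-site concentration divided by Kd, allowing for most other proteins roughly doubling in knockouts.

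Deplete and restore the front-runners, and put a protein's name on the figure once it passes that test.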